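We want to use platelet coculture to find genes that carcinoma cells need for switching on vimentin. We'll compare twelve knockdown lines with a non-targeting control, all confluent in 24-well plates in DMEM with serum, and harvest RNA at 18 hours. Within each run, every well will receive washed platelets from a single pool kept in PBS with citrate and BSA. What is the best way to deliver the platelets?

Donor variation is what people usually bring up, but a shared pool keeps it out of your comparisons within each run. Think instead about the fact that your stimulus is itself alive and can react to the vehicle carrying it. Such a stimulus may expend itself before it gets to the intended recipient. Treating all wells alike won't recover the loss, because every response can be reduced together.

For platelets, the suspect ingredient is DMEM's calcium, at about 1.8 mM. It probably lets them activate before they land on the monolayer. Your control line could then show so little induction that a real knockdown effect is lost in the noise, or you might abandon the cells as weak responders.

Work out the delivery on the control line first, using EGTA to offset the calcium that can blunt induction. Put about 220 µL of fresh medium in each well, add EGTA, and immediately add platelets to 2 × 10⁷/mL. In a final 240 µL, 4.8 µL of 100 mM stock gives 2 mM. That roughly equimolar dose can strengthen the vimentin response, while anything over 3 mM risks nearly abolishing it. As this has barely been tested across lines, compare 0, 1, 1.5, 2, 2.5 and 3.5 mM, alongside buffer and 20 ng/mL TGF-β wells. Carry forward the concentration with the highest platelet induction and no change in baseline, TGF-β response or attachment.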